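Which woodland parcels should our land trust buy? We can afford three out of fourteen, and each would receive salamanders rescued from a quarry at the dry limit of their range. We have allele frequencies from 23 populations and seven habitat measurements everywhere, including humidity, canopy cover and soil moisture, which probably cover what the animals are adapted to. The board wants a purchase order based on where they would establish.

Order the purchases by geometric genomic offset, lowest first, taking care over the coefficients. Fit a latent factor mixed model to each standardized measurement individually, then make the seven effect vectors the columns of B. Each parcel scores dᵀBᵀBd/L, for L SNPs and scaled quarry-to-parcel differences d.

With 23 populations, fitting correlated measurements together adds noise that can outweigh the double-counting from individual fits, so you could buy the wrong land. This advantage isn't field-proven. Before bidding, check your top three against plain habitat distance and leave-one-population-out refits.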